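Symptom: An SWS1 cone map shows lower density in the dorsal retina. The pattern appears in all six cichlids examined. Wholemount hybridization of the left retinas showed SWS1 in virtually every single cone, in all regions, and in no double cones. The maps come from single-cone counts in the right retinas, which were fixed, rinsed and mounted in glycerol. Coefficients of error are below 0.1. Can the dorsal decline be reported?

Yes, report it. A low-density region is suspect when the counts come from hybridized tissue, because that processing appears to remove photoreceptors in patches. These counts came from retinas that were only fixed and mounted, so that cause does not apply. The labelling has already shown that single cones and SWS1 cells are the same population. Divide each count by frame area, smooth with a Gaussian kernel matched to the grid spacing, and describe the dorsal decline as a feature of the retina. No adjustment for hybridization loss is needed.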